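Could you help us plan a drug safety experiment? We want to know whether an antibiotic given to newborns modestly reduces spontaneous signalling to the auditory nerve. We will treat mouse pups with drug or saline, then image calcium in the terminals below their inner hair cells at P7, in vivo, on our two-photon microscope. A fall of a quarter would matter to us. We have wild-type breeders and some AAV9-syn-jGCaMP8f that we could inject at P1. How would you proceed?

Obtain Snap25-GCaMP6s mice before you start, or cross NeuroD1-Cre with a Cre-dependent GCaMP6f line. Your virus encodes a newer sensor, but it can leave you counting around ten times fewer events. The probable reason is that weakly expressing terminals emit too little light for small transients to be seen. Many saline controls would already look silent, and a change confined to small events could pass unnoticed. Virus suits large contrasts between identically injected groups, whereas your question needs a dependable baseline.

Apply these steps to both groups.

1. Open the bone over the apex while sparing the membranes that seal the duct. Tearing them makes supporting-cell calcium waves larger and longer.
2. Image each field for five minutes or more. Include both the busier pillar side and the modiolar side.
3. Replace frames blurred by breathing so that timing is preserved, correct sideways drift, and interpolate traces over the gaps.
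4. Apply top-hat filtering and Voronoi-Otsu labelling to the mean image. Match each terminal to its nearest hair cell, using trace correlation in doubtful cases.
5. Compute ΔF/F0 = (F − F0)/F0, where F0 is baseline fluorescence. Keep peaks that exceed twice the trace's standard deviation and last over 200 ms at half maximum.
6. Divide counts by recording time. For hair cell rates, first pool each cell's terminals and merge peaks within one second.
7. Report the active fraction of visible terminals together with the recording length.

In controls, expect roughly four visible terminals per hair cell in one plane and one or two pooled events per minute, with wide scatter. If you get several times fewer events, investigate detection first.

Evidence for the viral shortfall is limited and does not separate expression from sensor or mouse line. Transgenics can miss events too, so plot rate against resting brightness and noise in each group before attributing any difference to the antibiotic.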